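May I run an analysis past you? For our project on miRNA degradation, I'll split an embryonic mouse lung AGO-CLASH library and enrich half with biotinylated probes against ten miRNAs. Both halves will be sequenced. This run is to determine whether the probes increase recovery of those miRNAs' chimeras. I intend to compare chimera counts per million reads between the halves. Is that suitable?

Yes. Counts can mislead when you use embryonic tissue to predict which conserved, well-paired sites trigger degradation in fibroblasts. Results on that differ across labs, so that task calls for checking known triggers in your own data. Your question, though, is whether the probes improve recovery, and normalized counts measure recovery directly.

Process both halves identically. For each miRNA, divide its chimeras per million total reads in the enriched half by the corresponding value in the unenriched half. Keep the probes whose miRNAs show a clear increase.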